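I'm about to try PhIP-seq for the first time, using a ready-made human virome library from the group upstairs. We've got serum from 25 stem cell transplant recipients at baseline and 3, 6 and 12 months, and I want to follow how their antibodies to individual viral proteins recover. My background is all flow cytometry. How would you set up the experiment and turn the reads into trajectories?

I'd run all 100 sera in duplicate, keeping each patient's timepoints on one plate, with about eight bead-only wells and a reference serum per plate. Sequence the input library too, and pilot a few sera using the upstairs group's protocol.

Typically, you incubate about 0.2 µl of serum (2 µg IgG, pipetted from a dilution) with 100,000 phage per clone overnight at 4°C, capture on protein A/G beads, wash, then amplify and barcode. Aim for at least ten reads per clone. I'd fix serum volume and measure total IgG separately, since equalising IgG can mask recovery.

Align reads to the library and call enrichment with edgeR or BEER against the bead-only wells, your equivalent of a background gate. Require hits in both replicates. For each patient and protein, take the peptides positive at any visit and plot their mean log enrichment at every visit, alongside the number of non-overlapping hits. Scoring only the top peptide could hide recovery if it stays high while the others rise. Keep it in the mean, and plot key proteins' peptides individually to check whether they move together. Compare trajectories using a mixed model with patient as a random effect.

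Get immunoglobulin infusion dates, rituximab history and donor serostatus now. Infused IgG can mimic recovery for months, and baseline mostly reflects the recipient's old antibodies. Enrichment is relative and largely misses conformational epitopes, so confirm key trajectories by ELISA.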